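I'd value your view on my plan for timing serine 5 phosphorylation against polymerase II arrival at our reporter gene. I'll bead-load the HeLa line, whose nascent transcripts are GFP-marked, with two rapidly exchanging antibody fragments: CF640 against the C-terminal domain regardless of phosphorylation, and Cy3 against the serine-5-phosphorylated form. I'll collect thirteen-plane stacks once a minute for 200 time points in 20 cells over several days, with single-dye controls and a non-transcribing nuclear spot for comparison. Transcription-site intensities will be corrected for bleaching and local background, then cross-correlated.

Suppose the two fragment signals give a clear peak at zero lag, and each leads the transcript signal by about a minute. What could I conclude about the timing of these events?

The lead over the transcript signal makes sense, since polymerase must elongate before tagged RNA appears. The zero lag is harder to interpret. Could a real delay hide between frames? Yes, because serine 5 phosphorylation can plausibly follow recruitment within seconds, and a delay of five or ten seconds would still peak at zero with one-minute sampling. Your controls address bleed-through and background, but add no time resolution. To look for an order, I'd image a single plane every second or faster, checking that fragment binding keeps up.

So you could conclude that polymerase accumulation and phosphorylation occur within a minute of each other, roughly a minute before detectable transcript. Whether they are simultaneous or sequential remains unresolved.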